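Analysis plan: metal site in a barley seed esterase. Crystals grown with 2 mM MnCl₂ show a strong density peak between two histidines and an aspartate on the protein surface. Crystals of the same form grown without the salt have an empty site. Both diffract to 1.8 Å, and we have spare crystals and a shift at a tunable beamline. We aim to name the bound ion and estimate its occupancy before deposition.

Dependence on MnCl₂ does not establish that the ion is manganese. Zinc from reagents, labware or the protein generally binds these ligands more tightly and could dominate the site. A test at the Mn edge alone would miss this, because an equal mixture still gives a roughly threefold jump there. The deciding measurement is therefore at the zinc edge.

1. We will record X-ray emission spectra at about 12 keV from crystals grown with and without the salt. These list candidate metals without locating them.
2. We will scan each candidate's edge, always including zinc. On one crystal, we will collect low-dose anomalous data at 6.50 and 6.60 keV for Mn and at 9.60 and 9.70 keV for Zn. Any other candidate gets its own pair, such as 7.07 and 7.17 keV for Fe.
3. We will calculate anomalous difference maps with common phases and resolution. Because heights in σ depend on noise, we will normalize to well-ordered sulfurs: A = f″(S) × site peak / mean sulfur peak. Here f″(S) is 0.8 electrons for the Mn pair and 0.4 for the Zn pair.
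4. We will fit A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn) for the occupancies q. In order of rising energy, f″(Mn) is about 0.5, 3.9, 2.1 and 2.1, and f″(Zn) is about 1.0, 1.0, 0.5 and 3.9.
5. We will grow the same crystal form with 10 µM ZnCl₂ and 1 mM MnCl₂ and check that the relative zinc signal rises.

Jumps at both edges will be reported as a mixed site, with rough occupancies because sulfur peaks are weak and B-factors differ. We will name a single metal only if adequate data show no jump for its competitors. Without such data, the assignment will be provisional. These measurements cannot show where any zinc came from or which metal binds in the seed.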